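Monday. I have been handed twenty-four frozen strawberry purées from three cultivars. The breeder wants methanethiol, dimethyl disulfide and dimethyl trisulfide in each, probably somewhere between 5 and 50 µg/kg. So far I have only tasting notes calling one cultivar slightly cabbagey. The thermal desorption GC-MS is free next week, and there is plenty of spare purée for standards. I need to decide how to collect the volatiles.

Most people would grab a high-capacity probe with a carbon-containing coating, and that was my instinct too. But ours have steel cores, and such probes can show no methanethiol even at hundreds of µg/kg. Steel-cored probes may also exaggerate trisulfide, which I could mistake for good recovery. Oxidation on the metal is plausible, though unproven.

My main decision, then, is to use a thin-film SPME device for area plus one glass-jacketed PDMS stir bar for capacity. I don't need a second bar.

I'll condition both under nitrogen at 230 °C for an hour, or three hours between uses. Each sealed 20 mL vial gets 3 g of purée and internal standard, with both devices hanging in the headspace at a fixed depth. Extraction will take 150 minutes at 40 °C, since going cooler costs recovery and precision. I won't stir, as an untested precaution against oxidation.

Both devices then go into one tube, splitless at 50 mL/min. I'll hold 30 °C for 1.5 minutes, ramp at 100 °C/min to 240 °C and hold five minutes. The Tenax TA trap will collect at −10 °C, then heat to 240 °C for five minutes, injecting splitless onto a 60 m wax column. These settings aren't optimized.

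Other labs have had mixed results, so I must check our film and detector first. I'll compare samplers near 10 µg/kg and spike methanethiol by itself, watching for extra polysulfides that a mixed standard would conceal. I'll also try 60 to 180 minutes, stopping when signals flatten or scatter grows.

Finally, I'll calibrate in purée, expecting the thiol to respond 70 to 100 times more weakly than the others. Detection and quantitation limits are 3σ/S and 10σ/S, with σ the standard deviation of my lowest standard's response and S the slope. Anything below 5 µg/kg needs confirming spikes.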